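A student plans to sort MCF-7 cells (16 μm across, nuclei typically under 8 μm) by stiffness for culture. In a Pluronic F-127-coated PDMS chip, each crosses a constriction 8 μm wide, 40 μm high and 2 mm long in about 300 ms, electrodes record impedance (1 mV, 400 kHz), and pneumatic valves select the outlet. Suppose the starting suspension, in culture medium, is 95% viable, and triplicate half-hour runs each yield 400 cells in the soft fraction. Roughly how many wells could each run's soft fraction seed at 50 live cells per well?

Follow one cell through the chip. It waits in culture medium, then enters a slot half its width but much taller than itself, so it can bulge vertically. At constant volume, it becomes a rounded disc 8 μm thick and roughly 20 μm across, needing roughly 10 to 15% more apparent surface area. A taut bilayer could not stretch that far, but the cell has ample spare membrane in folds and microvilli. Its nucleus typically fits with little compression, and the Pluronic coating limits sticking. After 300 ms it is released and begins to round up. Lethal rupture is mainly a concern with much tighter or faster squeezes, so I would expect little here.

At the electrodes, the cell meets at most 1 mV, whereas electroporation needs hundreds of millivolts across the membrane, and heating at this voltage is negligible. The valves then redirect the fluid around it. A cell caught under a closing valve could be crushed, but soft cells arrive only once every four to five seconds on average, leaving plenty of time to switch. It then waits up to about half an hour in medium, which MCF-7 cells tolerate during ordinary handling, so it should still be able to attach and grow.

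At the starting viability, 400 collected cells include about 380 live ones, or 7.6 wells' worth. Seven wells need 350, so sorting and transfer together would have to cost more than about 8% of the live cells to lose even one well. These conditions give little reason to expect that much killing, though I would plate directly from the collection volume to avoid losing cells in a spin.

The student can plan on about seven wells per run at 50 live cells each, with roughly 30 live cells to spare, or about 21 wells across the three runs kept separate.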